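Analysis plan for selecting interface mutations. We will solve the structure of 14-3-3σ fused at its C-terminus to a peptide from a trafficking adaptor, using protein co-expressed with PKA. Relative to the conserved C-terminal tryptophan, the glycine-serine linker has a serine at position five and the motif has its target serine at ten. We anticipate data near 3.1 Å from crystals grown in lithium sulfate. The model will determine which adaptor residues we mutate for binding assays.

The usual approach would be to transfer a peptide from a known complex and read off its contacts, but that fixes the residue and direction before either is tested. An apparently phosphorylated linker serine can bind backwards in an adjacent dimer, which would lead us to mutate residues on the strength of false contacts. As this has been seen only once, at low resolution, the intended motif remains our starting hypothesis.

1. We will refine the folded domains and calculate a map with no peptide in the model. If it clearly resolves the motif's side chains, we will accept that assignment.

2. Otherwise, our main test will be to trace each tail from the tryptophan, counted as zero, to the pocket it enters. We will include symmetry mates and assess every groove separately, allowing that some may contain sulfate alone.

3. We will measure the alpha-carbon distance from the tryptophan to the bound residue and apply the limit of 3.8 × n Å. Anything beyond 19 Å excludes position five of that tail, and anything beyond 38 Å also excludes position ten. Distances below 19 Å leave both open, because the tether may loop.

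4. For poorly defined tails, we will build four models, placing each serine in the pocket in each direction. We will refine them identically and compare omit maps.

5. If the intended residue binds forwards, we will keep the model and construct. If not, we will locate phosphates by mass spectrometry.

6. Should the intended site lack phosphate, we will improve its phosphorylation first. Should the linker carry phosphate, we will try replacing its serines with glycine or alanine, preserving the spacing and the native threonine after the tryptophan. If the linker is unmodified, we will retrace and try crystallization without sulfate.

We will report unresolved grooves as ambiguous and select mutations only from those where the adaptor motif is identified.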